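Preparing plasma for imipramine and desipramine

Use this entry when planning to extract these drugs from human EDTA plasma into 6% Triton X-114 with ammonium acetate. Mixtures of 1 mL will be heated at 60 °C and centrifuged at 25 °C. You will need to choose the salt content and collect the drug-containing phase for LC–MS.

1. Weigh 100 mg salt per tube, because 10% gives two layers. Near neutrality, 20–30% can trap a third, aqueous layer under the extract, where decanting misses it.
2. Raise the pH to about 10 before considering more salt. This recovers roughly a third more, against a tenth from doubling the salt.
3. If you must exceed 10%, count layers in spiked plasma first. After decanting, withdrawing any lower water by microsyringe may reduce dilution. Compare volume, recovery and matrix effect with decant-only and 10% controls.
4. Whenever the surfactant is the lower of two layers, simply decant.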